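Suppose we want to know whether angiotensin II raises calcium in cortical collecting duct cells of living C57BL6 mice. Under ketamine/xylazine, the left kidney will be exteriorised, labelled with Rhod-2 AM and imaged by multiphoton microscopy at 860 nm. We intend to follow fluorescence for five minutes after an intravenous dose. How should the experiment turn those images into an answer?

Start with one nuclear region. Its reading is F = B + D × g(Ca), where B is background, D is the amount of active dye, and g rises with calcium.

When D is near zero, calcium barely affects F. That is what subcapsular injection gives in collecting ducts, even with sulfinpyrazone. To obtain enough dye, micropuncture a superficial tubule or neighbouring interstitium and infuse 10 µM Rhod-2 AM at 5–10 nl/min for 15–20 minutes.

Loading is uneven, so choose bright cells and divide D out. Assuming it stays constant over this short recording, R = (F − B)/(F₀ − B) = g(Ca)/g(resting Ca), with F₀ taken between peaks.

In some cells, R spontaneously reaches about three. A peak after dosing therefore does not establish a drug effect. Longer windows catch more peaks, so match the five-minute response with five minutes of baseline.

For each mouse, calculate the after-minus-before change in peak size and frequency. Subtract the mean change in vehicle mice to remove injection effects. Credit angiotensin II only with the difference that remains, counting mice as replicates.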